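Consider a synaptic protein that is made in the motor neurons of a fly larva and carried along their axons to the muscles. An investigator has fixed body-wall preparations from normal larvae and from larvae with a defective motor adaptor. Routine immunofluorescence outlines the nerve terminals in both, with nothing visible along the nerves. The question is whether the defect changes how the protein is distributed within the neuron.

A stain that leaves normal axons blank cannot reveal axonal loss. Conjugated secondaries may miss sparse cargo, while weakened transport still fills terminals. Amplify with a biotinylated secondary, avidin-biotin-peroxidase complex and then fluorescent tyramide. Adjust development until wild-type axons exceed background without plateauing, and process all genotypes identically, including target-deficient and no-primary controls. Report only relative differences, because the signal is nonlinear. Assess terminals separately in a parallel conjugated stain. Evidence for this approach is limited, so compare both stains for each new protein.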